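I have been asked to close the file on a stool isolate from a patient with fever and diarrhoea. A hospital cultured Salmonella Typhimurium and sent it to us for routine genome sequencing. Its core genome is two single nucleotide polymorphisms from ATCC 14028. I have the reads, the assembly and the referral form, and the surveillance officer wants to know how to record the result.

First I need to ask every laboratory that touched this specimen, including ours, which control strains it really uses and when. Manual handling of 14028 alongside the stool would make contamination plausible. If nobody holds it, contamination is unlikely.

The distance cannot decide this for me. Descendants of 14028 circulate in people, animals and food, often with core genomes identical to freezer stocks. So I could have a bench error, a laboratory-acquired infection or an ordinary community infection.

Next I will examine the whole assembly, after excluding contaminating DNA and sequencing controls. An engineered marker would indicate laboratory origin, whereas a newly acquired natural plasmid or prophage would favour time outside. Most likely I will find neither, which settles nothing.

I will also check where and when the closest relatives were collected, and have the patient asked about food, animals, laboratory work, practical classes, household contacts and biological waste transport. I want a fresh stool tested independently, since resequencing would only reproduce any earlier contamination.

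For now I will record a provisional case, source unresolved, from a lineage found in both laboratory stocks and real infections.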